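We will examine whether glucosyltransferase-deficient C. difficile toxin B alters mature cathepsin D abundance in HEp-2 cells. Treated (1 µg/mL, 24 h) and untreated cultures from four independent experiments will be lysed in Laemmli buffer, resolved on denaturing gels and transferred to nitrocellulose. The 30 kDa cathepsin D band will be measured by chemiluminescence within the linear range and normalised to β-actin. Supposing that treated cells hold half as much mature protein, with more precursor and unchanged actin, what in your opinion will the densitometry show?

Over the 24 hours, a treated cell takes up toxin into endosomes while continuing to make cathepsin D. In the supposed state, precursor accumulates and the mature pool falls to half. High toxin B concentrations can injure cells without glucosyltransferase activity, so selective loss of damaged cells is conceivable, but unchanged actin argues against loss large enough to distort the comparison.

At harvest, the cell experiences a brief wash and then Laemmli buffer. Maturation requires trafficking and acidic processing over tens of minutes to hours, so a short wash cannot refill the mature pool. SDS and heating then stop proteolysis, preserving the proportions present at lysis. The precursor, at about 52 kDa, and the intermediate, at about 48 kDa, run well clear of the mature heavy chain.

Once denatured, a molecule binds antibody whether or not it was catalytically active. That would limit a claim about enzyme activity, but the question concerns abundance, which the band measures directly.

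Densitometry should therefore show an actin-normalised 30 kDa signal of about 0.5 relative to untreated cells, with stronger precursor bands if the antibody recognises them. This would correctly indicate a halving of mature cathepsin D.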